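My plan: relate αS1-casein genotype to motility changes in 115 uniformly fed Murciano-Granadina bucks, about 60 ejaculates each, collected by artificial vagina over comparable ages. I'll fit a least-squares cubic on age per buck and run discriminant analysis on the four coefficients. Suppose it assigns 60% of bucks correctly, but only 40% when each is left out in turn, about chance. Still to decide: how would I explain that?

The obvious reading is overfitting. The 60% comes from classifying the same bucks that built the discriminant functions, so it rewards accidental features of this sample. With four predictors and 115 animals split among genotypes, some probably rare, that optimism can be substantial. The leave-one-out 40% estimates performance on a new buck, and it is about chance.

Could serial correlation between successive ejaculates undo that reading, by spoiling the coefficients and hiding a real effect? Correlated residuals leave least-squares coefficients unbiased. They cost some precision and make the usual standard errors too small, but those standard errors never enter the discriminant analysis. About 60 records per buck over comparable ages should still define a broad trajectory, and the extra noise has no reason to favour one genotype. Validation also removes a whole buck at a time, so related ejaculates cannot leak between training and testing. Both percentages use the same coefficients, and modelling the correlation would be unlikely to turn chance performance into useful prediction.

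The overfitting explanation holds. I would report 40% as the result, beside the chance benchmark and the genotype counts, and label 60% as the optimistic resubstitution figure. A small average genotype effect remains possible, but the cubic age trajectories of motility do not usefully predict αS1-casein genotype in these bucks.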